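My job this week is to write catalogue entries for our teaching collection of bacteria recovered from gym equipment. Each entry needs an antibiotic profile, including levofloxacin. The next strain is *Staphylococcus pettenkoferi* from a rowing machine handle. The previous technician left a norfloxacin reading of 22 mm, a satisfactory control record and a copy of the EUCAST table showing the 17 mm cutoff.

This passes, but I would expect about 36 mm from this species. Starting that wide, a levofloxacin-resistant strain can shrink to 22 mm without crossing the cutoff, so I cannot safely infer the entry. I will leave it pending and measure the levofloxacin minimum inhibitory concentration. Using EUCAST version 15, I will list anything above 1 mg/L as resistant, after confirmation by a second method. The evidence for this blind spot is limited, and the small zone alone does not prove resistance. Without a measurement, I will write "not determined" and explain why.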